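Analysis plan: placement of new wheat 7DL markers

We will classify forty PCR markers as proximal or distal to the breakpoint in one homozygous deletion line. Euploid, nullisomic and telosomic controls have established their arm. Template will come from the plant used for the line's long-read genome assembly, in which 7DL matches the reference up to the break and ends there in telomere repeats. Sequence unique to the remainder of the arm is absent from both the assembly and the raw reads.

Placement will use this line alone. Stocks described only by cytology can conceal a distal fragment, as 4AL-13 does, and their positives need confirmation in less deleted lines ordered by marker content. Here, sequencing of the source plant shows a simple terminal loss with no distal material retained, so additional lines are unnecessary.

Each assay will include euploid DNA, nullisomic DNA and an internal amplification control. Markers present in the deletion line will be classified as proximal, and absent markers as distal. Assays with failed controls will be repeated before scoring.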